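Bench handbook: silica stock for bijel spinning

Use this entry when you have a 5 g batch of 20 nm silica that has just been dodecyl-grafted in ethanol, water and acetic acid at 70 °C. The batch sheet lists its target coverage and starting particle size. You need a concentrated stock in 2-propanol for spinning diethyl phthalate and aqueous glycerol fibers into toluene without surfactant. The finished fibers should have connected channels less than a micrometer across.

1. Set the suspension to pH 7–8 with 0.1 M NaOH after three water washes and before adding any 2-propanol. Washing alone stops near pH 3. The ionization gained here persists in alcohol and makes channels roughly ten times finer, even though charge repulsion would seem to oppose adsorption.
2. Match the endpoint to the batch sheet, because pH and coverage interact. Begin with pH 8 for 13% or pH 7 for 17%. Dose slowly, as silica dissolves beyond pH 10.
3. Spin down and resuspend in 2-propanol twice to replace the water. Finish at 30–40 wt% so that the stock can supply a 16 wt% precursor.
4. Check size to exclude aggregation, and look for a modestly more negative mobility than in an unadjusted aliquot. Do not substitute contact angles, which barely distinguish the two.
5. Image a test fiber through its full depth, since the surface can look good over a coarse center.
6. Rescreen pH and coverage whenever the liquids change, because these settings are established for this system only.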